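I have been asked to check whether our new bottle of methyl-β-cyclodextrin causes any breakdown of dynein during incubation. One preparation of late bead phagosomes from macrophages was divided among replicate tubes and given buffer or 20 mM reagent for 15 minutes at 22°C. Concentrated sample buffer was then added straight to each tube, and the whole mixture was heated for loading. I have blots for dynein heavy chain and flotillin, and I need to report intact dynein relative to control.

I would normally divide dynein by flotillin. That ratio, relative to control, equals the fraction of dynein remaining divided by the fraction of flotillin remaining, so could extraction have taken flotillin out of these samples?

It can when treated phagosomes are recovered and their supernatant is discarded. Pulling cholesterol from purified late phagosomes can release about half the flotillin and Rab7, while dynein stays attached and becomes less clustered. The ratio then suggests a doubling, and transport can fail with every motor still present. Labs differ on this, so anyone pelleting their phagosomes should check retention per bead.

Here, though, sample buffer went into the entire reaction. Any flotillin that left the membrane stayed in the tube and reached the gel. Extraction cannot have shrunk my denominator, and ordinary normalization is right.

1. I will choose exposures with both proteins in the linear range, since saturation would hide a modest loss.
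2. I will measure the full-length heavy chain and flotillin bands, subtracting local background in the same way for every lane.
3. As with any degradation assay, I will inspect both proteins for smears and smaller fragments.
4. I will divide heavy chain by flotillin in each lane, then divide that value by the mean buffer ratio on the same blot.
5. I will plot every tube and show the spread, noting that these are technical replicates from one preparation.

A value near 1 without new fragments will mean no detectable breakdown. A consistently lower value, especially with fragments, will be grounds to repeat the incubation alongside another bottle. My report will describe intact dynein in the whole reaction, which is what I was asked to measure.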